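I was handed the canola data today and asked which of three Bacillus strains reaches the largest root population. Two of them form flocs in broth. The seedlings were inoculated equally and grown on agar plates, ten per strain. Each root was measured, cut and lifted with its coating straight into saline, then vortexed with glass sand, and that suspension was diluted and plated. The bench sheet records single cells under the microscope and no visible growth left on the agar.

The flocs make me ask whether any biofilm was thrown away. That happens when thickly coated roots are rinsed before counting, and it would call for before-and-after images and a test of spread to sterile seedlings. Here there was no rinse. The whole coating went into the tube, so anything that came loose stayed in the sample, and the clumps were broken up before plating. I can use the counts as they stand. I will compare mean log CFU per millimeter, with confidence intervals, and report which strain is highest.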